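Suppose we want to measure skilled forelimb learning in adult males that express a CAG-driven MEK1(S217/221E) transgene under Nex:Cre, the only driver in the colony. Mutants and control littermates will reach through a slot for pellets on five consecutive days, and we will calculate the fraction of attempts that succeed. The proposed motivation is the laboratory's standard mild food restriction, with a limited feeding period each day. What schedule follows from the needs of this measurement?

Begin with the quantity being estimated: success rate = successful retrievals / reaching attempts. A sated mouse may make so few attempts that the ratio means little, so some hunger is needed. An ill mouse may fail for reasons unrelated to skill, so restriction must stay within what the animal tolerates. A usable schedule satisfies both conditions.

Tolerance can depend on the cross. When Rbp4:Cre activates this transgene, recombination occurs in the liver as well as cortex, and the liver is enlarged. Those mice can also, anecdotally, become ill and die on routine restriction, for reasons nobody has pinned down. For them and their controls, one removes food for just 2-4 hours before a daily 5-minute session, which permits learning without any demonstrated gain in survival.

Here, however, the driver is Nex:Cre. Mice with this driver and the same transgene can be tested under standard mild restriction, and they show no clear change in open-field activity. Sharing a transgene is therefore no reason to change their feeding, and the ordinary procedure follows.

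1. Weigh each mouse while it is freely fed, to obtain its reference weight.
2. Calculate its floor as 0.90 × initial weight. A 30 g male must stay at or above 27 g.
3. Provide food for 2-6 hours daily, using the same rules for both genotypes. These are hours with food available.
4. Weigh and inspect daily, giving more food to any mouse approaching its floor and applying the usual humane endpoints.
5. Test at a consistent time before feeding, and record attempts and successes separately.

Expect the Nex:Cre mutants' reaching not to improve with training. A flat curve in a healthy mouse that makes plenty of attempts gives no grounds for tightening its diet. Go ahead with standard restriction as proposed.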